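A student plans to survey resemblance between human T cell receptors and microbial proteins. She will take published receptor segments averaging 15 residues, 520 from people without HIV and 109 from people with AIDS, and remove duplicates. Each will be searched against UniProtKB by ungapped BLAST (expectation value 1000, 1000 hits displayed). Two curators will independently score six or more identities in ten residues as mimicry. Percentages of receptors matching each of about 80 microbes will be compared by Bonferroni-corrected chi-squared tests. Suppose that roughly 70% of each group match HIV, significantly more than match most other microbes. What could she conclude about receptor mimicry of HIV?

She could not conclude that the receptors mimic HIV, because chance matching and uneven database coverage could produce this result.

Two unrelated ten-residue stretches share six or more identities roughly once in 100,000 comparisons. A 15-residue segment has six such windows, so even one HIV proteome of about 3,000 residues offers very roughly a one-in-ten chance of a match. UniProtKB holds hundreds of thousands of HIV sequences, many highly variable, which multiplies the opportunities. An expectation value of 1000 admits chance hits freely, and heavily sequenced organisms can crowd others out of the displayed list.

The chi-squared tests show only that HIV is matched more often than other microbes, which is expected from its representation. Neither Bonferroni correction nor agreement between curators removes that bias. The equal rates in the two groups also give no sign that infection selects for these matches.

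She should run shuffled receptor sequences of the same length and composition through the identical procedure, using microbial databases matched for size and diversity. Only an excess over that background would suggest real resemblance, and functional mimicry would still need binding experiments.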